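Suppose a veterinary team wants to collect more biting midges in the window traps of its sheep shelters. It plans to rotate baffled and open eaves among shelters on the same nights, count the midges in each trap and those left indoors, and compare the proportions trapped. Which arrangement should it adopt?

The proportion depends on two counts, trapped (T) and indoors (R). Since p = T/(T+R) = 1/(1+R/T), halving R raises it exactly as much as doubling T.

Baffles can raise this proportion without detectably increasing catch. That is known for anophelines at one Tanzanian site, with mixed findings across labs, so check for it in midges.

For each species, estimate baffled-to-open ratios of T and R separately, adjusting for shelter, animals and date. Adopt baffles for larger collections only if the confidence interval for T's ratio lies above one.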